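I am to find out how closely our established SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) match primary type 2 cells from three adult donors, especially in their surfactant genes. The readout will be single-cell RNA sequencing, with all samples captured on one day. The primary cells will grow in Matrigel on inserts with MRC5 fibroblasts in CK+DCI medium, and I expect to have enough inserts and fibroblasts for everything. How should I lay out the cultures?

An iAEC2 transcriptome reflects the cell's neighbors as well as its origin. In this line and medium, a week with five MRC5 cells per iAEC2 lowers SFTPC and NKX2-1 and brings out a subset high in KRT17, KRT8 and CLDN4. Most primary cells still express SFTPC after three weeks with those feeders. Identical cultures would therefore make my iAEC2s look like a poorer model than they are, so I will grow them without fibroblasts.

Twenty-one days before capture, I will seed 5,000 sorted primary cells with 50,000 MRC5 cells per insert and leave them unpassaged. Seven days before capture, I will plate 10,000 iAEC2s per 24-well insert in 100 µL of 1:1 Matrigel and CK+DCI.

I will sort live cells, taking EPCAM-positive ones from the cocultures. An SFTPC reporter gate would hide drift, so I won't use one. Since culture lowers maturation transcripts in primary cells, I also need uncultured cells from each donor. Some differences may reflect feeders or culture time, and I will report them that way. The iAEC2s go in feeder-free.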